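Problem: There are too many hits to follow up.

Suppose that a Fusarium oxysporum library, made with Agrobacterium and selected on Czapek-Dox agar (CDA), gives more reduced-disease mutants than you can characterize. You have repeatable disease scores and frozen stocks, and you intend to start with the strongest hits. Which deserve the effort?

Explanation: Expect growth defects, including slight and general ones, in somewhat under half of the hits, and more often in the strongest. Recovery on CDA does not guarantee that a mutant can grow there alone.

Action: Raise bacteria-free, single-spore isolates and the parent on rich medium. Place widely spaced 2 μl drops of washed conidia, at 10^7/ml, on potato dextrose agar (PDA) and plain CDA without antibiotic. Compare colony size and appearance after 7 days at 25°C.

- If only CDA growth is poor, first try amino acids, vitamins and nucleobases, in pools and then individually, and ammonium in place of nitrate. See whether growth and disease both return. Peroxisome mutants can also show this plate pattern, so do not assume a biosynthetic gene.
- If both plates are poor, allow for reduced biomass when interpreting disease.
- If both are normal, auxotrophy is unlikely. Even mutants that cause no disease can fall here.

Start with the strong hits that grow normally, and verify their genes by complementation or independent deletion.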